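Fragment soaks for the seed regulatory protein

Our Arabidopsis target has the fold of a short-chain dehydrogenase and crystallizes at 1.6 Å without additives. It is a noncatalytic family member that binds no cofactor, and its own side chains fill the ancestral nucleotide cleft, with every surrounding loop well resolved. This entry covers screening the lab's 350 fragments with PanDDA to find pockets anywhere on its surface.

A hasty verdict based on the fold would wrongly send these crystals back to be regrown with NAD. That helps when a missing cofactor leaves loops mobile, so that their variation fills PanDDA with false events. This protein has no cofactor to miss, so use the standard procedure.

1. Grow crystals by the existing recipe, because uniform crystals give a reliable average map.
2. Try a mock soak in 10% DMSO for 24 hours, and use milder conditions if needed, since solvent can damage diffraction.
3. Run a pilot of about 40 solvent-only crystals and several fragment soaks, which reveals the background before the library is spent.
4. Complete the ground-state model, termini included, so that unbuilt protein is not read as ligand.
5. Soak the library at up to 100 mM, because fragments bind weakly, and run PanDDA.
6. Review each event and the density beside it, as binders can stabilize real alternative conformations.
7. Test the hits in a functional assay, because binding alone does not show an effect.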